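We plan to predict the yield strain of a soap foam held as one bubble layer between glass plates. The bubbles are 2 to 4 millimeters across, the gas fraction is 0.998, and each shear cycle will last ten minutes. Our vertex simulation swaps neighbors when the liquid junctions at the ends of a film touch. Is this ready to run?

Your swap rule assumes that each film shrinks gradually to nothing because the whole sample deforms gradually. But a slow drive sets no speed limit on individual contacts. If your films give way early, the simulation will keep stretching bubbles that have really rearranged, and overestimate the yield strain.

Dense, confined emulsions behave this way. Even without adhesion, a contact can collapse while its flat part is still about one junction width long. The mechanism is unknown and the evidence comes from one system, so for foam this is only a suspicion.

Before the production runs, film many exchanges and record flat length, junction width and junction center separation at the onset of any rapid collapse. Repeat at another frame rate and shear rate. Then simulate several cutoffs, including touching junctions and one junction width of remaining film, and adopt the one that agrees with both the images and a pilot measurement of yielding.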